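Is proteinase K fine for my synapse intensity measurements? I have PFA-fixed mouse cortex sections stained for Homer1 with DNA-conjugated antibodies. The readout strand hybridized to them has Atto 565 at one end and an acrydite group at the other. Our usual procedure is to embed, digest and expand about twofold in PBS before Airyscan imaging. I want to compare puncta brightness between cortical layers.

Yes, digest as planned. Softening threatens intensity measurements when a fluorophore's only connection to the gel runs through a protein, as with ordinary HaloTag ligands. Your dye sits on an acrydite-bearing strand, which polymerizes directly into the network and is not cut by proteinase K. Destroying the antibody therefore leaves the label anchored, while helping the tissue swell evenly. You have no reason to switch to undigested expansion in water, which gives mixed results across labs. Make your normal check of one section for scale and distortion, then compare background-subtracted intensities.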